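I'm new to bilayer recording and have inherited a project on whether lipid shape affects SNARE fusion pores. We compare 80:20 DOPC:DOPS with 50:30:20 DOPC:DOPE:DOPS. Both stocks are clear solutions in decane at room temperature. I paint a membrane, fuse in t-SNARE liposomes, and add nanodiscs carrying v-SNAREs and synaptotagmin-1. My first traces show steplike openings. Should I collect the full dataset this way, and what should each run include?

Traces like yours arise when a painted film thins into an insulating bilayer and SNARE pairing opens a pore between that bilayer and a nanodisc. Ions flow through the pore, so step height reports conductance and step duration reports how long it stays open.

Because the membrane draws its lipids from the painting solution, each component has to dissolve. A lipid such as saturated DPPS does not dissolve adequately in decane, and it calls for drying an aqueous suspension over the aperture and adding decane afterward. Your lipids all have unsaturated oleoyl chains, and both stocks are clear at room temperature. Conventional painting is suitable, so carry on as follows.

1. Prepare both mixtures at the same total concentration. Each lipid's mass is total concentration × volume × mole fraction × molecular weight. Remove any chloroform thoroughly before dissolving in decane.
2. Mount a clean cup and fill both chambers with your recording buffers, keeping these the same for both compositions.
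3. Paint the aperture and follow capacitance until the film has thinned. Discard leaky or unstable membranes.
4. Add t-SNARE liposomes to the cis side and allow them to fuse.
5. Exchange the cis buffer to remove free liposomes, and require a quiet baseline.
6. Add nanodiscs and record at a fixed voltage and temperature. If several pores appear together, use less t-SNARE next time.
7. Collect recordings with and without calcium, using the same free concentration, such as 0.5 mM, for both mixtures.
8. Measure conductance and open times for each pore, and repeat on independently formed membranes. Count those membranes as your replicates, since openings from one pore are not independent experiments.

Alternate the two compositions across days and use the same protein preparations for both. When you write up the work, mention that painted bilayers retain some decane.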